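When you turn a phage display hit into a fluorescent tracer, the usual choice is to put the dye on the end that was fused to the phage and expect the affinity to survive. Tolerating the phage does not make that end safe for a dye. In direct fluorescence polarisation (FP), the same bicyclic peptide gives micromolar binding with fluorescein at its phage-fused C-terminus and low nanomolar binding with fluorescein at its N-terminus, a gap of roughly a hundredfold or more. Left unlabelled, it binds with low nanomolar affinity by surface plasmon resonance (SPR). Judged on the C-terminal label alone, a strong hit would look weak.

This is known from a single TATA-cyclised peptide binding purified E. coli penicillin binding protein 3. How often it happens with other peptides, targets, dyes or spacers isn't established, so don't assume that either end is safe in your system. One plausible explanation is that the dye or linker clashes with the target or distorts the peptide, although the fault could instead lie in the particular preparation, or in a mobile dye that changes polarisation little on binding. A weak tracer doesn't rule out other cargo, as the same peptide stays active when joined to a membrane-permeating peptide.

When you need a tracer, make both the N-terminally and C-terminally labelled forms and compare them in the same assay. For one extra synthesis, you can pick the better tracer without knowing the cause.

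When you are ranking hits, start by measuring them unlabelled, either by competition FP against a known tracer or by SPR. Competition is working if a known binder displaces the tracer in a dose-dependent way. It only detects peptides that interfere with tracer binding, so use SPR for hits that could bind elsewhere.

Competition FP also has a floor set by the target concentration. With about 10 nM protein, it cannot rank low nanomolar binders. If your values bunch at that floor, try SPR first. You can tell it is working when the reference-subtracted curves fit well and independent repeats agree closely enough to separate the peptides. Because FP and SPR differ in method and often in buffer and temperature, look for large gaps between labelled and unlabelled values rather than exact agreement.

Before dropping a hit that looks weak with a dye attached, check its unlabelled form. The phage-fused end is still a sound place for the dye when the labelled and unlabelled affinities agree. If the unlabelled peptide is also weak by SPR, the label is not the explanation, and you can drop the hit on affinity grounds. If it binds much more tightly, keep the hit and move or redesign the label.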